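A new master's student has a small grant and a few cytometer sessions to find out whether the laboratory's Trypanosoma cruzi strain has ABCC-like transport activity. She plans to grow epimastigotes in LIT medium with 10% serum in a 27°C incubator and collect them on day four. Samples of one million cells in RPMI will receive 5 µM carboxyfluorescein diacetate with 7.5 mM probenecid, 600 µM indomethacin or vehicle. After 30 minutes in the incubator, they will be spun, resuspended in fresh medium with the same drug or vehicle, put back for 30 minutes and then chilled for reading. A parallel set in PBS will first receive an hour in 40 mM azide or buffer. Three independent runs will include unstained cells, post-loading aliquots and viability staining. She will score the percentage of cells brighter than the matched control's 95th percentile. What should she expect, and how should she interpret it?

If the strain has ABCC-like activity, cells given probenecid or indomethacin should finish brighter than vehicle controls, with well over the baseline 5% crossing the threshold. That prediction holds only if controls lose enough dye in half an hour, so she should ask whether the growth temperature gives the assay enough range. One could reasonably assume that it does, and it took an experiment to suggest otherwise. Epimastigotes with working transport can show only slight shifts at 27°C, particularly with probenecid or azide. At 37°C, something like a third to a half of treated cells may cross the threshold. Faster export from controls is the likely explanation, though loading may contribute, and there is little evidence on how strains vary.

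She should make 37°C her main assay temperature and keep a parallel 27°C arm to check the difference, setting separate control gates. She should confirm viability for every warmed treatment and compare each sample with its post-loading aliquot. Reproducible retention with the inhibitors would support ABCC-like transport, and retention with azide would suggest energy dependence. A nearly flat result at 27°C alone would leave the question open.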